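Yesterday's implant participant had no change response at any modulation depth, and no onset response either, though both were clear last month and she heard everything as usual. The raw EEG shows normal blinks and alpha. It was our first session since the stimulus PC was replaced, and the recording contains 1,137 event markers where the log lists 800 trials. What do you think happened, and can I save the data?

Most likely the new PC is sending spurious or mistimed triggers, and the data can probably be saved. She heard the sounds and the EEG looks healthy, so losing even the onset response points to faulty time locking. Adding 337 markers to 800 good ones would only dilute the response, so suspect wrong timing or labels too.

Working on a copy, tabulate the marker codes and plot the intervals between them. Gaps of a few samples suggest double triggering or transitional port values, so merge those markers. Scattered extras suggest noise on the line, so keep only those matching the logged intervals. Then reassign conditions from the log.

Next, check the surviving markers against the stimulation artifact on channels near the implant, before any cleaning. A constant lag needs one shift, and steady drift needs a linear correction. If the lag jumps about, probably from audio buffering, take each onset from the artifact itself. Recovery of last month's onset N1 is your confirmation.

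If neither the log nor the artifact gives reliable timing, you will need to record again. Before anyone else comes in, loop the stimulus output into a spare channel, check the audio driver and trigger pulse width, and confirm that 800 trials give 800 aligned markers.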